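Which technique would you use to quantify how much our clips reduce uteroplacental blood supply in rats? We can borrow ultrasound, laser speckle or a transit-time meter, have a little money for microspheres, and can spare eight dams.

I'd use fluorescent microspheres, because they measure what reaches the placentas through both the uterine and ovarian routes, including collaterals. Use one dam to rehearse, then compare four clipped dams with three shams on day 19. That gives a rough estimate of a large reduction, but won't resolve small differences.

Under steady anaesthesia, inject about 300,000 well-mixed 15 µm spheres into the left ventricle through the right carotid over 20 seconds. Withdraw reference blood at about 0.5 mL/min, starting ten seconds beforehand and continuing for a minute afterwards. Sample above any aortic clip, for example from the axillary artery. Tissue flow equals withdrawal rate multiplied by tissue fluorescence divided by reference fluorescence.

Pool viable placentas by horn to get at least 400 spheres per sample, and report flow both per placenta and per gram, since resorptions distort totals. Collect both kidneys too, as agreement within about 10 to 15% indicates good mixing.

If you mainly want the immediate effect of clipping, choose the transit-time meter instead. A standard 0.20 to 0.23 mm clip nearly stops distal aortic flow at first, and placental deficits on day 19 are probably milder through compensation, so report the site and timing. Each dam is her own control, which suits small numbers, although one probe misses the other supply routes. The uterine circulation is fed from both ends, so near-zero or reversed flow at one site needn't mean placental perfusion has stopped.

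Ultrasound is best for following the same dams over time and is worth adding before the terminal measurement, but it gives velocity more reliably than volume flow. Laser speckle shows only relative surface perfusion, so I'd skip it here.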